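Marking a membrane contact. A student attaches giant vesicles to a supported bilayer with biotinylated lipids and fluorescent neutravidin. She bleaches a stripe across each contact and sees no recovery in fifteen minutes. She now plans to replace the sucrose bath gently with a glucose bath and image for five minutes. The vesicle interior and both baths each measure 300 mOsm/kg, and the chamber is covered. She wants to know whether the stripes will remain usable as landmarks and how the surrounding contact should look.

Photobleaching recovery reports how molecules move under thermal agitation alone. It is therefore a good guide to a later experiment provided that the experiment adds no substantial force on the bonds.

A hyperosmotic shock can add such a force. Water leaving a vesicle collects in blisters within the contact, and these stretch lipid-anchored bonds and sweep them aside intact. Dark holes then appear even in a layer that showed no recovery. This requires an osmotic pressure jump greater than roughly c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy.

In the student's experiment, all three solutions have the same osmolality, and neither sugar crosses the membrane appreciably in five minutes. The jump is essentially zero, so nothing inflates a blister. The ordinary reading of her bleaching data is correct: the stripes should persist, and the rest of each contact should stay evenly bright.

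She can proceed in the usual way. First, she records a reference image of each contact, together with an empty region for background. Second, she exchanges the bath slowly, so that flow does not drag the vesicles. Third, she refocuses and images with the same illumination and detector settings. Fourth, she subtracts background and divides the stripe intensity by that of an unbleached part of the contact, which corrects for fading during imaging. Finally, she draws an intensity profile across each stripe and takes the centre of the dip as her landmark, comparing its width and depth with the reference.

Since the marks survived fifteen minutes at rest, they should comfortably last through five minutes in the new bath.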